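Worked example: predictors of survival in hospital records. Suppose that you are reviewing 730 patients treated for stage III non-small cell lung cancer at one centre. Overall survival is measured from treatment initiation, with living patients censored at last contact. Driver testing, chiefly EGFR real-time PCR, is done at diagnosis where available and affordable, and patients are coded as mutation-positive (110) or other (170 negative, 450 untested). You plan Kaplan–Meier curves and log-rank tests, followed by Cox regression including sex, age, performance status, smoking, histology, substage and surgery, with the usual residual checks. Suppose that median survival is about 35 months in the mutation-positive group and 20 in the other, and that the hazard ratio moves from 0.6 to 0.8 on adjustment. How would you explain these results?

I first check that the numbers agree. With roughly constant hazards, medians of 35 and 20 months imply a hazard ratio of 20/35, or about 0.57, which matches the crude estimate. EGFR-positive patients are more often women and never-smokers with adenocarcinoma, so I would expect their advantage to shrink once those features, fitness, substage and surgery are included.

My main concern is that 450 of the 620 comparison patients were never tested, and they may have been sicker or less able to afford treatment. For this alone to produce the crude result, their death rate would need to be roughly twice that of confirmed negatives. That is a large gap, and the part due to performance status, substage and surgery is already addressed by the model. Explaining the remaining 0.8 would take only about 35% excess hazard after adjustment, which unequal access to care could plausibly supply. Undetected carriers among the untested would tend to pull the other way. Pooling therefore limits what I can say about the remainder, while fitting the view that the groups differed at baseline.

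I also wonder whether patients had to survive long enough to be labelled positive. Because testing happens at diagnosis and the clock starts at treatment, that bias should be negligible.

I would explain the results as a real survival difference in this cohort, much of which reflects who the mutation-positive patients are and how they were treated. Adjustment removes a little over half of the association on the log scale. The remaining 20% lower hazard could reflect targeted therapy, tumour biology or residual selection, and with 110 carriers its confidence interval is probably around 0.6 to 1.05, as a rough estimate. I would not claim an independent mutation effect, or its absence, and I would refit with positive, negative and untested categories to see how much persists among tested patients.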